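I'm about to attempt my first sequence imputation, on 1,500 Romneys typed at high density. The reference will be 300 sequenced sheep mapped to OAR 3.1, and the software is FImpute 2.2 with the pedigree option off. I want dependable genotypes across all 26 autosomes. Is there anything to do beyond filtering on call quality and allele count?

Cut 70–74 Mb from chromosome 10 and label it unimputed. It can kill that chromosome's run despite your filters.

Then impute your sequenced sheep from their array markers alone, 60 at a time, keeping each batch out of the reference. Score each non-array variant by its correlation with the truth, and average per 1-Mb window, because finished runs hide bad patches. My bet is that you'll find one near 25–28 Mb on chromosome 20, where Minimac3 struggles. Keep such windows, and flag those under about 0.7.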